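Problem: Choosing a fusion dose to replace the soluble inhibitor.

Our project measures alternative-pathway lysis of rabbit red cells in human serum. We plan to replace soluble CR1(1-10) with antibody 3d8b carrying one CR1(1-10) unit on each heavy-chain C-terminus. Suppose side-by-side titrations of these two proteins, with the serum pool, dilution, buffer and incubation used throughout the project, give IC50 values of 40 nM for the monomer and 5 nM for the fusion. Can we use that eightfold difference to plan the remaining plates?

Every remaining plate tests the alternative pathway, with the same construct and conditions that produced the ratio. A single multiplier is therefore enough.

A multiplier misleads when it is carried between pathways. In human serum, two-unit 3d8b fusions are about 6 to 12 times as potent per mole as soluble CR1(1-10) in alternative-pathway assays. They inhibit the classical pathway potently too, but without that large gain. A project covering both would need the monomer-to-fusion IC50 ratio for each, and the first thing to try would be a separate expectation based on each ratio. Nothing in your plan makes that transfer.

Proceed as you intended. Divide the monomer's IC50 by the fusion's: 40 nM / 5 nM = 8. Keep concentrations in moles of intact protein, and do not multiply by two again, because the measured ratio already includes both units. Wherever you would have used 40 nM monomer for half-maximal inhibition, use 5 nM fusion, and center the remaining dilution series on that concentration.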